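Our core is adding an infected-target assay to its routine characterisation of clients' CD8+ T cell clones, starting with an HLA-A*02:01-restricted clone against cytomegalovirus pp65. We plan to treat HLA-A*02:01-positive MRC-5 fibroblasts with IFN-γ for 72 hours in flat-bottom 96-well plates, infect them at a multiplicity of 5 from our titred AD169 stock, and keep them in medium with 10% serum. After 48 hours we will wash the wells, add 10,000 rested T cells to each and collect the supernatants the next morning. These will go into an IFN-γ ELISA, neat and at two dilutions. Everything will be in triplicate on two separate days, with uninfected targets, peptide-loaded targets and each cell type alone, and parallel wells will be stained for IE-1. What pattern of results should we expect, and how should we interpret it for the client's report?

A functional clone should give strong IFN-γ release with peptide-loaded targets, a clear but probably smaller response to infected targets, and little with uninfected targets or either cell alone. AD169 reduces surface class I through its US2 to US11 genes, but pretreatment raises HLA levels and antigen processing beforehand, so I doubt recognition will be abolished.

The pretreatment cytokine is also your ELISA analyte, although washing should remove it and the targets-alone wells will expose any residue. Its antiviral action matters more, because 72 hours of exposure may leave many cells abortively infected despite the nominal multiplicity. IE-1 staining will show that viral gene expression began, but not that cells went on to make pp65.

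They may not need to make any. The inoculum is itself a dose of antigen, since pp65 is the major tegument protein and AD169 stocks are usually rich in pp65-filled dense bodies that an infectious titre does not count. This protein enters the class I pathway directly, and the resulting complexes could well persist for 48 hours. The main risk is therefore a convincing positive that is read as recognition of newly synthesised antigen, and whose size varies with the virus batch. None of your controls separates the two sources, and I cannot predict their shares.

For routine characterisation, run the assay as planned and limit the claim. If the controls behave, report that the clone releases IFN-γ in response to IFN-γ-pretreated, HLA-matched fibroblasts exposed to AD169, consistent with recognition of naturally processed pp65. Give the IE-1-positive percentage alongside, and state that the antigen may come from incoming particles, so the result does not establish recognition of productively infected cells.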